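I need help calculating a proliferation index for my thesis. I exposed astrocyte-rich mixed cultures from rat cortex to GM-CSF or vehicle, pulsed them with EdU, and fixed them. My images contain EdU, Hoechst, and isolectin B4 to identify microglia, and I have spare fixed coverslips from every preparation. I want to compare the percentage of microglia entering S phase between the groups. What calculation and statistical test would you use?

The index depends on which cells you recognize as microglia, so settle that before testing. Among astrocytes, isolectin can pick out round, activated microglia while ramified cells go unnoticed. Your vehicle index may then describe a small, unrepresentative subset, and treatment may change which cells enter it. The bias could run either way.

Process the spare coverslips together for EdU, Hoechst, and Iba1, adjusting the antibody until slender branches show in vehicle cultures. Include lectin in a fourth channel. Sample ten or more random fields per culture without consulting lectin or EdU.

Your index is 100 times the number of EdU-positive nuclei in Iba1-positive bodies, divided by all nuclei in Iba1-positive bodies. Compare sister cultures with a paired test, treating each independent preparation as a replicate. Also give Iba1 cell density and the round, lectin-bright percentage, since more lectin-positive cells need not mean more microglia.

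Only qualitative observations support this concern. To gauge it in your material, annotate vehicle images using lectin, then count what Iba1 adds.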